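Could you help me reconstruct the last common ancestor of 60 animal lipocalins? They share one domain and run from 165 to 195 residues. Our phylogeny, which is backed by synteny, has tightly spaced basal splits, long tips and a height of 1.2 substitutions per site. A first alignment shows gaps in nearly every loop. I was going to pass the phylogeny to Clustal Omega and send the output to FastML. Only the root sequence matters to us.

Families like yours arise when lineages separate quickly and then accumulate substitutions and indels independently for a long time. Their loops become hard to match. Scattering equivalent residues across columns seems to cost more than overmerging them, probably because it lengthens the inferred ancestor.

First, switch to `mafft --localpair --maxiterate 1000`. This is L-INS-i, which generally beats even phylogeny-aware aligners at the deepest node.

Second, give your phylogeny to PRANK for a comparison alignment. A correct guide tree helps PRANK at every depth, but it can damage Clustal Omega and PAGAN roots despite helping shallower nodes. If you keep Clustal Omega, let it build its own guide.

Third, put each alignment through FastML untrimmed, with your synteny-backed tree, marginal reconstruction and likelihood-based indels.

Finally, label conflicting positions as unresolved, and distrust a root far beyond 195 residues. Even the better ancestor might be wrong at about a fifth of its positions. These expectations come from simulated proteins, so test them by simulating along your tree and checking root recovery.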